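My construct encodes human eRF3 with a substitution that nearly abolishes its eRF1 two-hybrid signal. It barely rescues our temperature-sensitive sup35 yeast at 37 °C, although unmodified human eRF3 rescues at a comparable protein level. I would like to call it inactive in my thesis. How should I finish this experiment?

Normally one treats the heated host as a null, but its eRF3 may persist and outcompete your weak binder for eRF1, despite comparable expression. Shuffle both constructs into a sup35 deletion strain, confirm by blot that yeast eRF3 is gone, and compare hosts at 37 °C. Mutant-specific recovery suggests competition, whereas continued failure shows a real defect. With self-assembling proteins, verify successful rescue too, as resident subunits can disguise defects. The evidence varies between laboratories, so run this check before choosing your wording.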